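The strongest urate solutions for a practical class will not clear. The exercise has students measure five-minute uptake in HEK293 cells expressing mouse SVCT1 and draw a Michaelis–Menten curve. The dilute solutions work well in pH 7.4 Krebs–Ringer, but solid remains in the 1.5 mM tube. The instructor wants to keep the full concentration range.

Move the whole series to pH 10 with 20 mM CAPS. Although dianion formation and alkaline stress suggest a heavy loss, SVCT1's five-minute urate uptake stays near its neutral level. Modest differences have not been excluded, so first compare mock-subtracted uptake of 10 µM urate at both pH values, with sodium matched. If the rates agree and the cells stay intact, go up to 1.5 mM and label the constants as pH 10 values. If not, keep to soluble concentrations at pH 7.4. Do not assume this tolerance for longer incubations or other transporters.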